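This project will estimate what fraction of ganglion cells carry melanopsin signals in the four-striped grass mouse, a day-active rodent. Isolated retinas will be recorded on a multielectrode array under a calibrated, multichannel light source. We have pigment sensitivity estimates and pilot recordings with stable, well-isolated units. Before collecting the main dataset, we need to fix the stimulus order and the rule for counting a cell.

**Primary rule.** A unit will count as a putative intrinsically photosensitive cell if it passes either a spectral comparison or a synaptic blockade test. In laboratory mice, blockade with 10 s steps finds only around a third of candidates, probably because weak melanopsin currents need synaptic drive to affect spiking. The spectral comparison misses most of that third, so demanding agreement would discard nearly everything.

**Acquisition and scoring**

1. We will design two spectra that excite this species' cones equally but differ strongly for melanopsin. Even the lower must transiently saturate rods.
2. Following 90 minutes of dark adaptation, and before any drug, we will interleave ten 10 s presentations of each, separated by 80 s of darkness.
3. A spectral pass will require greater firing to the melanopsin-rich light in the final 5 s or subsequent 10 s (t-test, p < 0.0025), with no equivalent increase in the first 0.5 s. Widespread onset differences will prompt recalibration of matching and brightness.
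4. We will then apply 80 µM DNQX with 130 µM DL-AP4 and verify that 500 ms flashes evoke nothing.
5. Ten 10 s steps at 460 nm will follow, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. A pass will require peak firing in a 10 s window, slid from onset to 15 s after offset, to exceed the preceding 10 s baseline (p < 0.0025).
6. We will divide the number passing at least one test by the number of light-responsive units. Blockade positives will be labelled probably M1-enriched, spectral-only units putative non-M1, and others as having no detected input.

**Limits.** Findings differ among laboratories, and transfer to this species is uncertain. We will check the pipeline in melanopsin-knockout laboratory mice and compare our yield with melanopsin staining. A spectral pass does not establish intrinsic photosensitivity, and very weak cells may escape both tests.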